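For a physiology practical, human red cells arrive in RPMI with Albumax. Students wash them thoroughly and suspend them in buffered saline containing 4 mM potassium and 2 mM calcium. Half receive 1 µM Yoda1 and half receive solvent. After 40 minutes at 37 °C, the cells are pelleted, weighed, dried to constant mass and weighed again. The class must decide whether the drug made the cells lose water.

Most people would first compare water per unit of dry mass between the two pellets, and here that is the right approach.

Question 1: When would a 40-minute exposure be too short?

Answer: It would be too short if the drug were applied in RPMI/Albumax. Detectable dehydration at this dose then takes some 6 hours, possibly because that medium supplies little calcium to activate Gardos channels. An early weighing could wrongly suggest that Yoda1 has no effect on water content.

Question 2: Does that concern apply to this class?

Answer: It does not, because the medium was washed away before dosing. Treatment took place in saline with 2 mM calcium, where cells dehydrate within 30 minutes. The single collection time is adequate.

Question 3: How should the students reach their conclusion?

Answer: They should subtract the tube masses, correct for trapped fluid, and calculate (wet mass − dry mass)/dry mass for each pellet. They then subtract each solvent value from its matched Yoda1 value. Consistently negative differences, larger than the weighing error, show water loss.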